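How can a large molecular change leave no trace in a sound assay? The enzyme Akt alters a protein complex, but binds only a tiny share of its copies. Collect all the copies and nothing seems to happen; collect those attached to Akt and the change appears. Any bulk measurement can bury a responsive minority in this way.

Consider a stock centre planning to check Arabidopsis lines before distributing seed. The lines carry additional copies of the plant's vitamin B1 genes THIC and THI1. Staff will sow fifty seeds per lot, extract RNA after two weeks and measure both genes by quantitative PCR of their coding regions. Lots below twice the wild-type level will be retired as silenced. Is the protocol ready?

This test also collects everything, although only one part is of interest. Messages from the added genes stand where the Akt-bound complexes stood, and the plant's original messages form the crowd. Worse, this crowd can thin out, cancelling the increase and condemning working stocks.

The protocol needs revising. Plants with both additions can show normal totals yet hold over ten times the usual free thiamin. They apparently turn down their original genes, including THI1, which lacks THIC's vitamin-sensing RNA switch.

Staff should amplify a transcribed segment found only in each added gene, with wild type as a negative control, and measure free thiamin and its two phosphate forms individually by mass spectrometry. Silencing becomes a fair suspicion when that RNA is missing and the vitamin profile is ordinary.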